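An hour with a sugar-trimming enzyme can make cells stain more brightly for Siglec-1 with the antibody 7-239. This receptor normally clings to nearby sugars, which keep that antibody from finding some copies. A different antibody, 7D2, gives nearly the same reading before and after.

We tell users of our electrophoresis facility about this because any protein engaged with partners may be undercounted, and by different amounts with different antibodies. Consider a typical booking.

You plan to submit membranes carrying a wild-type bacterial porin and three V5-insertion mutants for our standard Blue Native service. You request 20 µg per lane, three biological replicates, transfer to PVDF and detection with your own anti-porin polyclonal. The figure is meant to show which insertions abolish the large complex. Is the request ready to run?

It relies on one reagent to compare a protein in different company. Fellow subunits may screen your epitopes as sugars screen the receptor, particularly if an insertion has already disrupted the dominant ones. A mutant could then look unassembled in all three replicates and still make working channels. For porins, we can't say whether masking or limited sensitivity is responsible.

We would amend the request. A polyclonal can miss a tagged mutant's full-size complex while giving a strong lower band. Nor is there a dependable counterpart of 7D2, since anti-tag antibodies can fail as well.

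Send enough of each sample for duplicate blots with the polyclonal and anti-V5, and include a null strain and a functional variant tagged elsewhere. Let us titrate both antibodies, because your denaturing-blot dilution may be much too weak. Arrange a transport assay or bilayer recordings too. If function persists without a large band, label the complex "not detected". Report impaired assembly or stability only when both blots show just smaller species and the functional result supports them.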